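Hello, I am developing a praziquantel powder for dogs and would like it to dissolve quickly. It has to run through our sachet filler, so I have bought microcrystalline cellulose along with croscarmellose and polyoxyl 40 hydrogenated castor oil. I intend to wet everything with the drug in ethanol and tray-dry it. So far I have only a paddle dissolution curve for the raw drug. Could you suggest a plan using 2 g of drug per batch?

Make one change first: add the microcrystalline cellulose after tray-drying. Letting drug solution dry on it sometimes halves early release, even when the product is highly soluble and mostly amorphous. At other times it speeds release. Experience differs among labs, and this recipe comes from a different drug, so make three batches.

For the first, dissolve 2 g praziquantel and 0.5–1.5 g surfactant in as little ethanol as possible. Knead with 5 g croscarmellose, give it a day at 40 °C, and sieve to about 0.3–0.85 mm. Mix in dry cellulose, possibly around 20 g, until 100 × (tapped density − bulk density) / tapped density falls to roughly 20% or below.

For the second, use identical amounts and sieves, but include the cellulose before drying. For the third, simply blend the dry powders.

Test equal doses in triplicate and choose by the ten-minute result, then use that same measure to adjust the surfactant. Bear in mind that total exposure in dogs may improve far less than dissolution does.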